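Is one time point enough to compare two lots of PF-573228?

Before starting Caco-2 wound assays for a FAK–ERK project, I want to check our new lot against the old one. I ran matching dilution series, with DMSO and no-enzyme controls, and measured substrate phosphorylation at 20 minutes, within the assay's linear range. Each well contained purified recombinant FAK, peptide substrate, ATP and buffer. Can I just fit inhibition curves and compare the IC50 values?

Phosphorylation in living cells reflects a whole network of kinases, phosphatases and serum inputs, so inhibiting one kinase can send another in either direction. That is when early and late sampling matters. In Caco-2 cells, for example, PF-573228 can reduce FAK phosphorylation and migration yet leave phospho-ERK above baseline at both one hour and 24 hours.

Your wells contain one purified enzyme and its substrate. There is no network to respond, so a single reading in the linear range is enough, and you can fit the curves as planned.

Subtract the no-enzyme background from every well, then calculate percent activity as 100 × treated signal/DMSO signal. Fit a four-parameter logistic curve against log concentration for each lot. Keep ATP, enzyme and DMSO concentrations the same, and report the IC50 ratio with a confidence interval from independent dilution series. Accept the new lot if that interval lies within your usual tolerance.

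When you move on to cells, check the ERK direction early and late, since results are mixed and some lines show a decrease or no change.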